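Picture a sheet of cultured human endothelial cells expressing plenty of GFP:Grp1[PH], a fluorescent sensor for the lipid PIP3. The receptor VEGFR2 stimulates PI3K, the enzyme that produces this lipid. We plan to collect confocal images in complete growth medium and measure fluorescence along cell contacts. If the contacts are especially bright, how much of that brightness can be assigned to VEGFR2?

A pixel collects light from both free and membrane-bound sensor. After subtracting background and free sensor, we can model its intensity as

S = M × (R + P + B).

Here M is the amount of membrane. R, P and B are the possible contributions per unit membrane from receptor-dependent PIP3, other PIP3 and binding to other lipids. Thus S can be large when R is zero.

In early Drosophila embryos, this sensor at strong expression does remain enriched at both poles without the PIP3-stimulating receptor Torso. Which term explains that remains open. Should endothelial contacts share the behavior, brightness would overstate VEGFR2 activity.

The controls follow from the equation. First remove R by knocking out VEGFR2, and image beside unmodified cells with identical settings. If enrichment disappears, the simple readout works.

If it stays, estimate M with a membrane marker and lower P by inhibiting PI3K in the knockout. A fall in S/M suggests real PIP3. Matching marker enrichment means you should compare S/M between genotypes. With neither, try less sensor or another probe. Assign VEGFR2 only the signal lost on its removal.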